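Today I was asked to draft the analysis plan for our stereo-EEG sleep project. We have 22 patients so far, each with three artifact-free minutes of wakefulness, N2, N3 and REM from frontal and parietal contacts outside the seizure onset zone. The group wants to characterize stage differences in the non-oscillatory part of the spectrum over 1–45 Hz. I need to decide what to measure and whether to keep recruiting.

The choice of outcome matters most. I could borrow a prediction from straight-line slopes, which are steepest in N3 over the broad band and often in REM over 30–45 Hz. But those slopes partly reflect where the spectrum bends. With the bend modeled, I should expect almost the same exponent in N2, N3 and REM, and a higher one in wakefulness. Knee frequency will be primary, and it should be highest awake and lowest in N3.

1. I'll base recruitment on the knee. Assuming normality and equal variances, Cliff's δ converts as d = √2·Φ⁻¹((δ+1)/2). Rough planning values are d = 2 for N3 against the other sleep stages and an uncertain 1 for REM against N2. These apply to regions, so I'll assume smaller effects for patients. I'll also set an equivalence margin for the exponent now.

2. I'll compute Welch spectra with 15-second windows and look for a bend on log-log axes. Then I'll fit log10 P(f) = b − log10(k + f^χ), once with k free and once with k = 0, allowing up to eight peaks 1–12 Hz wide.

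3. Within each stage I'll compare BIC = N·ln(MSE) + p·ln(N). N counts frequency bins, and p is three per peak plus three with a knee or two without. The knee fit should score a few points lower. R² won't settle this, since spurious peaks can absorb the curvature.

4. I'll calculate knee frequency as k^(1/χ), flag values outside 1–45 Hz, and report it with both exponents. If the line steepens while the knee drops and χ holds, I'll call it a knee shift, without inferring altered excitation-inhibition balance.

5. I'll fit a line from 1 Hz to the knee, because the supposed plateau may tilt differently by stage.

These expectations rest on limited evidence from epilepsy patients, so our own confidence intervals must show whether the exponents really are similar.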